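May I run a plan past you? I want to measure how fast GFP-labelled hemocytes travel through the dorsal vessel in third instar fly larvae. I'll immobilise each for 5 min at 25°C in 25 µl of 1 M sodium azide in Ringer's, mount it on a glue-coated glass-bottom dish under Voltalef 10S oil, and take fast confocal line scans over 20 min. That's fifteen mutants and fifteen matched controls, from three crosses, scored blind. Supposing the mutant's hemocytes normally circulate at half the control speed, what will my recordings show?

Hemocytes in the dorsal vessel are carried by its pumping, so your measurement needs a normally beating heart. Azide immobilises larvae by blocking cytochrome c oxidase and depleting ATP, and heart muscle has no protection from that. At 1 M, enough to paralyse the body wall should also severely slow or stop the heart, with little prospect of recovery during your scans. Matched controls won't rescue this, because both groups lose the flow you want to compare.

I'd omit the azide, restrain the larvae with glue or gentle compression, and confirm a steady heartbeat. As planned, your recordings will most likely show stationary or barely drifting hemocytes in both genotypes, with the twofold difference lost.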